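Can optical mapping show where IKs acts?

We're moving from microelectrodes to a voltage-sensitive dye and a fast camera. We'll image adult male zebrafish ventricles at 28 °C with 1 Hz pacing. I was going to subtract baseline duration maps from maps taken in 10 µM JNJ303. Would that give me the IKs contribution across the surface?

Map 100 µM chromanol 293B instead, after 30 minutes in 10 µM E4031. Rebaseline first, maintain E4031, and image time-matched hearts given each drug separately.

Whatever the instrument, 10 µM JNJ303 prolongs repolarization while barely blocking expressed zebrafish Kv7.1/KCNE1. Your subtraction would probably map another target.

For each region, ask whether E4031 enlarges chromanol's percentage APD80 effect, which supports IKs without proving it, and whether APD80 minus APD25 accounts for most of the delay. Check zebrafish channel block by voltage clamp. Label regions IKs-responsive where everything agrees, and label other changes simply as prolongation.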